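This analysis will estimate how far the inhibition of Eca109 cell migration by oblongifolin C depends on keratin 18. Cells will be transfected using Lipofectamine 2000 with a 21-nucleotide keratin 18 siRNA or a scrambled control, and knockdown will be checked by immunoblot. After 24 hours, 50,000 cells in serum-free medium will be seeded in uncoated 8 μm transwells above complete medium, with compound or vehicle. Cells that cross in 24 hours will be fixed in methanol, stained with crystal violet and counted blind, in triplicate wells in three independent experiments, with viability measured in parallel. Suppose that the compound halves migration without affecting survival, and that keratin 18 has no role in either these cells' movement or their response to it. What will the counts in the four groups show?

The siRNA is the one reagent whose side effects are not fully matched by a control. Its seed sequence can repress unrelated transcripts, which neither a scrambled duplex nor a keratin 18 immunoblot would reveal. A modest change in baseline movement is possible, but it would scale the vehicle and compound counts together. To mimic dependence on keratin 18, it would have to alter the proportional drug response appreciably, and nothing given suggests that this sequence does so. A second siRNA or a rescue would become important if such an interaction appeared.

Lipofectamine can stress cells and affect endosomal traffic, but all four groups receive it, and a 21-nucleotide duplex is unlikely to provoke a strong interferon response. Serum withdrawal, the uncoated membrane, methanol and crystal violet are likewise shared. Counting cells also avoids confusing altered dye uptake with altered migration.

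Unequal cell numbers could distort the comparison, but seeding is equalised after transfection and survival is unaffected. Division over 24 hours, starting in serum-free medium, would have to differ substantially between the siRNAs to matter, which is unlikely.

The counts should therefore show two matching pairs. With scrambled siRNA plus vehicle set to 100, scrambled plus compound should be about 50, keratin 18 siRNA plus vehicle about 100, and keratin 18 siRNA plus compound about 50. The compound-to-vehicle ratio will be near 0.5 in both backgrounds despite successful knockdown, correctly indicating no detectable dependence on keratin 18.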